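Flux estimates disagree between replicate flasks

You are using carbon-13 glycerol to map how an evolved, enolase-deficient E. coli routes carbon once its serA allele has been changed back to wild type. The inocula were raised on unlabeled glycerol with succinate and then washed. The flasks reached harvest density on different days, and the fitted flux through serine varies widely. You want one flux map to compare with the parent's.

Do not pool these fits, because they may describe new mutants. Glycerol in the inoculum medium can enrich suppressors despite the succinate, and washing retains them. Sequence all of serA from each harvest. Then raise independent inocula of both strains on xylose plus succinate, wash, and watch them on glycerol for at least five days with supplemented controls. This remedy is known from one background, so confirm that your parent still grows. If viable revertants stay flat, the evolved allele appears necessary, and there is no glycerol growth to map.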